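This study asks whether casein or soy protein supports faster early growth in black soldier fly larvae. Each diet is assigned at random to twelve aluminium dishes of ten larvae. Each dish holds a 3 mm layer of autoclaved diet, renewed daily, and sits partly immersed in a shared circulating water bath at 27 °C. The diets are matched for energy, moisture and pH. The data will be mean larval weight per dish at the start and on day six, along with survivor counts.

Diet comparisons can be confounded by temperature when larvae live in a deep, moist, unsterilised mass. Microbial and larval heat then builds up on a different schedule in each feed, and only core readings taken throughout rearing will reveal it. Here, a few larvae occupy a thin layer of fresh diet in metal surrounded by circulating water. The little heat they produce is carried away, so the bath setting can stand as the rearing temperature and the standard analysis applies.

The dish will be the experimental unit. For each dish, we will calculate growth in percent per day as 100 × ln(final mean weight / initial mean weight) / 6. We will compare diets with Welch's t-test and report the difference with its 95% confidence interval, after inspecting the values for skew and outliers. Survival will be analysed by binomial regression, allowing for extra variation between dishes.

A difference in growth will be interpreted as an effect of protein source on young larvae at 27 °C.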